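**Handout: interpreting a failure to bind**

"The antibody destroys the assembly" is the hasty reading when electron micrographs show antibody fragments on lone HIV envelope subunits but never on intact groups of three. The site is probably just enclosed by the other subunits. With a version that opens more easily, intact complexes can be seen.

Likewise, certain positively charged proteins carry a histidine tag yet escape the nickel column that should hold them. The tag is possibly buried, and overnight treatment with mild detergent improves recovery. In both examples, the site exists but seems to be out of reach.

**Exercise**

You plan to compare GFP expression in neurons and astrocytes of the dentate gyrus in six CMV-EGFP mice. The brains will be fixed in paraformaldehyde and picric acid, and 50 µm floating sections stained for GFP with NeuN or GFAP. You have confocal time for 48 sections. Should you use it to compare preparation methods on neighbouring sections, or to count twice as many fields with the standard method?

**Solution**

The plan uses one antibody to compare unlike cells in crosslinked tissue. Binding counts only accessible sites, so the group in which covering costs the most signal will seem to have the least protein. GFP's epitope matches the enclosed site or buried tag, and fixation is the probable obstruction. Extra fields would only make a biased count more precise.

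Compare methods. The examples cannot predict which cells lose out, but in fixed brain it is astrocytes, making broad expression appear largely neuronal. Nor should you rely on detergent, as the purifier does. Before blocking, heat one section from each pair to 80°C for 15 minutes in 0.1 M Tris (pH 8.0) with 50 mM glycine. Include transgene-negative tissue in both sets and use identical imaging settings. If heating increases the GFP-positive fraction of astrocytes without labelling the negative tissue, report the heated counts for both cell types.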